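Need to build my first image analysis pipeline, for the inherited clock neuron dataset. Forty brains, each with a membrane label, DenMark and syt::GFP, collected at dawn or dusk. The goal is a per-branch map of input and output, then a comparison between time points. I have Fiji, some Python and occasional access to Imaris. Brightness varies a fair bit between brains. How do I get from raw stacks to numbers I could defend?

I would trace each arbor on the membrane channel, measure both markers along that skeleton, and treat the brain as the replicate. First check the metadata for matching acquisition settings, exclude saturated stacks, and confirm that dawn and dusk weren't processed as separate batches, which no normalization can fix. Blind the filenames and develop on five brains.

Import with Bio-Formats, subtract background and trace in Fiji's SNT. Define branches by anatomical rules, such as primary branch or branch order, because fine twigs won't match between animals. Fill the traces to make 3D masks, then use Python to export length, volume and channel intensities per branch. Imaris is worth booking only for tangled arbors.

Divide each marker by the membrane signal to reduce depth and brightness effects, checking that the membrane label doesn't itself change with time. Also report each branch's share of the total marker signal, which tolerates brightness differences, and syt::GFP puncta per micron. Clock terminals can remodel daily, so keep totals alongside densities.

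Freeze the settings, run all forty, and compare one preselected measure using per-brain summaries or a mixed model with brain as a random effect. Validate against a few hand counts and show that the result survives shifting thresholds by 20%. Describe the maps as DenMark and syt::GFP enrichment, since neither marker counts synapses. Many clock neurons are peptidergic, and in such cells syt::GFP may mainly follow peptide vesicles and miss clear-vesicle synapses. Score branches with only DenMark as "likely input, output unresolved". If a conclusion depends on their lacking output, compare nsyb::GFP with peptide staining and check the matching connectome neurons.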